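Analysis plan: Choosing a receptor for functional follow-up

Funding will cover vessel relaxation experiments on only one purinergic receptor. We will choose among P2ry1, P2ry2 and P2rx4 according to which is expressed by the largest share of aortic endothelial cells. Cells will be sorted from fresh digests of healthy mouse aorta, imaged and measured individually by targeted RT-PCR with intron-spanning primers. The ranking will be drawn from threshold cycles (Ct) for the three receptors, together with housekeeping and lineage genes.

The conventional first move would be to discard everything positive for smooth muscle Myh11. That would leave nothing to rank, because this assay detects low Myh11 throughout fresh mouse aortic endothelium.

We will instead measure smooth muscle from each digest as a benchmark. Among single cells expressing Gapdh and Hprt without leukocyte Ptprc, we will compare its Myh11 with that of Cdh5-positive endothelial candidates. Overlapping cells count as ambiguous, and strict exclusion applies if most candidates are negative.

Where a clear gap separates weak from strong, we will try a boundary midway between the median Cts, if that falls within it, keeping higher Cts and nondetections. The retained population must express endothelial Gpr116 and Eltd1, with the benchmark's Lgr6 and Mrgprf scarce or absent. We will rerank after shifting the boundary up to two cycles and disclose any change of winner.

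A collaborator asks, "What produces that signal, and would the answer change your plan?" Endothelial transcription and carryover during digestion are both possible, and neither is proven. Filtering by level serves in either case, although it cannot remove transferred RNA. We will rank the receptors in the confirmed population.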